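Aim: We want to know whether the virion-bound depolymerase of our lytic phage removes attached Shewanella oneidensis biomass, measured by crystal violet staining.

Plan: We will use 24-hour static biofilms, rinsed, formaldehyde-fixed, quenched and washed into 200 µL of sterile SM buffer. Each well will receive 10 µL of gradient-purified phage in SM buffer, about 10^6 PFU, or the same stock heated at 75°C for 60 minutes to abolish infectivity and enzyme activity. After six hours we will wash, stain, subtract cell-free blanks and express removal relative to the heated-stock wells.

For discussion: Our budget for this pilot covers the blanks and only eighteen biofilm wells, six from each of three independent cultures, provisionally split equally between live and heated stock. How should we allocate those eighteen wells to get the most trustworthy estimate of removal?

Our three cultures are the real replicates, and the six wells from each serve to average out the considerable scatter of washing and staining. Adding a third condition would cut each group from three wells to two, so it would have to remove a bias large enough to justify that loss.

The obvious candidate is buffer alone, in case the heated stock is not inert. Heating can release DNA and aggregate capsid protein, and if these stuck to the biofilm and took up crystal violet, the reference wells would darken and we would see removal where none had occurred. But a million virions amount to a fraction of a nanogram. Even if noninfectious particles outnumbered infectious ones a hundredfold, we would be adding only tens of nanograms to a biofilm that probably holds micrograms. Gradient purification also leaves little lysate debris, and both groups receive the same stock in the same buffer. We can be quite confident that any added staining would be lost in ordinary well variation.

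Biomass will also come away during six hours of soaking and the later washes, but the heated wells undergo the same handling and already account for that. Lysis could mimic depolymerase action in a living biofilm, but fixed cells cannot support infection. Residual formaldehyde might damage the enzyme, except that we quench it and wash it out. Dye binding to the plastic is covered by our blanks.

What remains is that crosslinked material may resist release, and a modest dose of phage that cannot multiply may remove little of it. A small effect would therefore apply only to fixed biofilm at this dose. Buffer wells would not help with that, and the prospect of a small effect is a further reason to concentrate our replication on the main comparison.

We should keep the equal split, with three live and three heated wells from each culture, assigned to plate positions at random. We will calculate removal within each culture from the blank-corrected means, then report the three values and their average.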